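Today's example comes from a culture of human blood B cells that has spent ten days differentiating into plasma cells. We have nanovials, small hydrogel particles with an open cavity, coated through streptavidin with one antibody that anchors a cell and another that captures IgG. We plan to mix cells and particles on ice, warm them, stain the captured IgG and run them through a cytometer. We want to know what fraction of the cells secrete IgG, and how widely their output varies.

The result is largely decided before you warm anything. A warm plasma cell releases roughly 10,000 antibodies a second, and ice does not stop that completely. During loading, the crowded cells share liquid with every nanovial, so a non-secretor's particle collects its neighbors' IgG. No wash will take it off again. You must intercept it in solution, by giving the cells soluble anti-IgG before they touch the particles.

Here is how. Clear dead cells and debris on a density gradient, wash, and chill. Suspend 250,000 cells in 50 µL and add about 1.4 µg of anti-IgG in 5 µL, which makes 25 µg/mL. It should be unconjugated, because a biotinylated antibody could stick to the streptavidin.

Leave that blocker in, and pipette the cells throughout a pellet of 350,000 nanovials for 30 seconds on ice. Add 1 mL of cold, biotin-free medium and let the tube stand on ice for an hour.

Now the blocker has to go, or it will compete for the signal you want. Catch the nanovials on a 20 µm strainer and rinse twice with 1 mL of cold buffer. Invert the strainer, flush with 2 mL into a buffer-precoated tube, and spin at 300 × g for five minutes at 4 °C.

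Resuspend in warm medium without blocker, rotate at 10 rpm for 30 minutes at 37 °C, and stain on ice. Why so brief? Capture sites fill up, and once they do, moderate and strong secretors look the same. Extend only after a time course.

Stain surface IgM and IgA too, since those cells are your internal negatives. They and the empty nanovials should resemble particles that never met cells. You can set the threshold at the negatives' 90th percentile, remembering that this passes a tenth of them. Evidence for the dose is limited, so pilot with and without blocker, looking for dimmer negatives and an intact bright population.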